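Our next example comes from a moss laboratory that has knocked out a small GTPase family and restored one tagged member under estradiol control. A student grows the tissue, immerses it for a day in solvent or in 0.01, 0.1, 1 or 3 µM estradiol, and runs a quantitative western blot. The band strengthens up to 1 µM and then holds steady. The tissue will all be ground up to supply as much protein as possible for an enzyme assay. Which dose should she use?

She should use 1 µM, just as you would guess. Now, if she were asking how much activity each developmental step requires, I would have her crowd doses between 0.02 and 1 nM and watch the plants, because rescue can pass through several states in that interval. But look at where her tissue is going. It ends up in a mortar, and only yield matters. She has no developmental thresholds to miss, and she has tested high enough to trust her plateau. She can induce for a day and harvest.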